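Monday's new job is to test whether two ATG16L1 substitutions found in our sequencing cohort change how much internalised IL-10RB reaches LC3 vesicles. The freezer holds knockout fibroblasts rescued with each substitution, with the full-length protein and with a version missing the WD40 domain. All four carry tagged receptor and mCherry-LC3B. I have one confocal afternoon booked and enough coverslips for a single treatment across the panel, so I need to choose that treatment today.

IL-10 alone tempts me, but the receptor probably passes LC3 so quickly that I would photograph four near-blank results. I need bafilomycin A1 first to slow its clearance. Would that kill a WD40-dependent signal? It kills V-ATPase-driven lipidation, but sharing a domain does not mean sharing drug sensitivity, and this overlap increases. I will try 100 nM for two hours, then 50 ng/ml IL-10 for 30 minutes without washing the drug out. That timing is provisional, so I will judge the substitutions only if the LC3-positive fraction of receptor vesicles clearly separates my two controls.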